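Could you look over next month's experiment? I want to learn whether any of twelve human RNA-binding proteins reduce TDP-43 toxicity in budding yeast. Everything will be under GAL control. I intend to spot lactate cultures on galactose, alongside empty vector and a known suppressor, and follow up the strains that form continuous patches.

Start with both controls and one candidate, spotted at matched density directly from lactate and after overnight growth in 2% galactose. Co-induced suppressors can give mere scattered colonies when plated directly. This is known for polyQ yeast and is worth testing with TDP-43, since demanding continuous patches could cost you hits.

If only the galactose preculture gives even rescue, and the vector stays inhibited, use it throughout. If direct rescue is already even, omit it. Either way, count isolated colonies against the matching vector and retest genes that exceed it.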